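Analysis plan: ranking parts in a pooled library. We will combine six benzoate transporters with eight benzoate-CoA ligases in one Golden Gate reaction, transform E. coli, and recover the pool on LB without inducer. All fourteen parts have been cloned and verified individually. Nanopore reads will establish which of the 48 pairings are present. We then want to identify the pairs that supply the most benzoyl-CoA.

Before making the pool, add a benzoyl-CoA consumer, such as biphenyl synthase, to the destination vector. Otherwise, recovery may select against the very pairs we want. Leaky expression can import and activate trace benzoates from yeast extract, probably trapping the small CoA pool in a thioester that E. coli cannot use. Even a slow consumer may match this trace flux, so the larger vector may give the more complete library.

For each pairing, divide its share of intact reads after recovery by its share in the assembly reaction. Do not interpret missing pairs as poor parts or abundant pairs as good ones, since inactivity can aid survival.

Retest candidates individually. Assay thioester formation, allowing for its consumption by the synthase. Check uptake by comparing growth with transporter-free controls across benzoate concentrations, with and without inducer.

Support for this precaution is qualitative, and CoA depletion is inferred. To check the explanation, recover a consumer-free pool on both LB and defined medium. Pairs that return only on defined medium would support it.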